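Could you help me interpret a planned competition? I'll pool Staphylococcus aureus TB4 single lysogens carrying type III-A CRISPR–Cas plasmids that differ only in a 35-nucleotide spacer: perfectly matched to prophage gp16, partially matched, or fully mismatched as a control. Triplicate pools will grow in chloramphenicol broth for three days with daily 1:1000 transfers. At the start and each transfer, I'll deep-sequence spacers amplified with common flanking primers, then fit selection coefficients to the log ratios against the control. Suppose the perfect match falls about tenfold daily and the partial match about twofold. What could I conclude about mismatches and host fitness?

Because your readout counts plasmid spacers, I would first ask whether it tracks cells. Amplification bias could distort abundance, but these amplicons share primers and length, and a constant bias changes the intercept of the log ratio without changing its slope. Chloramphenicol keeps plasmid-free cells from expanding, and copy-number shifts are unlikely to produce a sustained decline totalling eightfold, let alone a thousandfold.

Escape mutants that inactivate targeting or lose the prophage could flatten the curves. They would need to become a substantial share of a lineage, which is most plausible late for the perfect match. Steady daily declines argue against that. A spacer might also hit a host transcript, but that is unlikely without extensive complementarity, and a non-lysogen pool would confirm prophage dependence.

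You could conclude that these mismatches reduce, but do not abolish, the fitness cost of targeting the prophage. At about ten generations per transfer, the selection coefficients are roughly −0.23 per generation for the perfect match and −0.07 for the partial match, using natural logs, so about 30% of the cost remains. That applies to this spacer and mismatch pattern, and does not distinguish slower growth from cell death.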